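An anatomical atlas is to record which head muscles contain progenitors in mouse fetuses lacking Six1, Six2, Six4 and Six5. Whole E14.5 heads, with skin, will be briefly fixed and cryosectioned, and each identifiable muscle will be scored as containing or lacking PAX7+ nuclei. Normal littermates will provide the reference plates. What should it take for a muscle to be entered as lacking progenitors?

A positive nucleus appears when a cell is present, contains PAX7, retains that antigen through processing, and binds enough antibody to stand above background. Leaving false positives aside, we can write:

Observed count = cells present × fraction detected.

A zero can come from either factor. A bright littermate shows that detection works in normal tissue, but it does not measure the fraction detected in a mutant. In this quadruple knockout, citrate retrieval can miss cells that cold acetone reveals. The grounds for saying so are informal, so the effect needs checking in these head muscles.

The procedure follows from the equation. First, remove handling differences that could alter detection. Dissect both genotypes identically, including any skin removal, and fix for 15 minutes in room-temperature 4% paraformaldehyde.

Second, hold cell number roughly constant by taking adjacent 10–12 µm sections, and vary only the treatment. Use citrate (pH 6, 95°C for 15 minutes, then 20 minutes of cooling), acetone (−20°C for 10 minutes, then 10 minutes of air-drying), and both together. Block in 0.5% Triton with 5% horse serum before staining.

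Third, exclude false positives with no-primary controls. A consistent gain in specific nuclei then means better detection.

Fourth, recognise that no treatment guarantees complete detection, so a persistent zero needs an independent progenitor marker. Pax7 RNA may decline with the protein, and lineage reporters include differentiated descendants, so neither is sufficient alone.

Why would citrate miss mutant cells? The cause is unknown. They might contain less PAX7, since SIX proteins bind Pax7 enhancer sequences in vitro. Fixing through the skin could also change antigen preservation or access. The steps above allow for either.

Make both sets of plates with the treatment that detects the most cells, retaining citrate if it does equally well. Enter "lacking progenitors" only where the independent marker is also negative.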